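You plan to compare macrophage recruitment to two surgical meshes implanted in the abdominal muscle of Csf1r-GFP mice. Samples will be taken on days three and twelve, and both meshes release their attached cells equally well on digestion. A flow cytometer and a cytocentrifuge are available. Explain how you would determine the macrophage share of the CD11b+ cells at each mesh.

A good answer runs as follows. Unequal cell recovery is the obvious concern, but both materials give up their cells equally well.

The harder issue is assigning a cell type in surroundings where its markers have not been shown to be exclusive. Different lineages share proteins, and an abnormal tissue can enrich one that was never considered when the definition was made. In sex-reversing fetal mouse gonads, for example, an expanded supporting-like population meets the staining rule for ovarian granulosa cells and inflates their number.

The implant site is the abnormal tissue here. If one mesh attracts another myeloid population bearing macrophage markers, it will falsely appear to recruit more macrophages. There is a specific candidate, although its presence around sterile implants needs testing.

In virus-infected skin, Ly6G+ cells that probably do not come from monocytes express Csf1r-GFP, F4/80 and CD68, look mononuclear, and become dominant after the monocytes. Agreement between cytometer and cytospin on these features is therefore insufficient, even on day twelve.

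For each mesh and day, I would gate CD11b+ singlets negative for CD19, CD90 and NK1.1, and divide them using Ly6C and Ly6G (clone 1A8). I would then assess macrophage markers against fluorescence-minus-one controls, checking uncertain subsets in separate CX3CR1 reporter mice. The Ly6G− fraction is only a ceiling, since it can include eosinophils and dendritic cells.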